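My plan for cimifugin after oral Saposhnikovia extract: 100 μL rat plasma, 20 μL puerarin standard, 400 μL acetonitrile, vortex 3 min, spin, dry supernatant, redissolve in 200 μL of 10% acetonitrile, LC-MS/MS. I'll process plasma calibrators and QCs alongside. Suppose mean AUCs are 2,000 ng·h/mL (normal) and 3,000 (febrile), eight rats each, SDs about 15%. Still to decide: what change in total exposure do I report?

Some cimifugin could be discarded with the protein pellet, but it is a small, moderately polar molecule, and four volumes of acetonitrile with thorough vortexing should release it well. Plasma calibrators undergo the same extraction, so a consistent fractional loss is corrected even if puerarin does not track it perfectly.

Only a difference in recovery between groups would distort the ratio. Fever does alter plasma proteins, but recovery from normal plasma would have to be a third lower than from febrile plasma to explain this result. That is implausible once the proteins are denatured.

The AUC difference is 1,000 ng·h/mL. SDs of about 300 and 450 with eight rats each give a standard error for that difference of roughly 190, so the increase is about five standard errors.

The result to report is a 50% increase in total plasma cimifugin exposure in febrile rats, from 2,000 to 3,000 ng·h/mL. This is a ratio of 1.5, with a rough 95% confidence interval of 1.3 to 1.8. It describes exposure after the extract, including cimifugin formed from its glucoside in the animal.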